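A hasty reader could decide that one phase of a worm neuron's calcium response doesn't need a particular gene, since it survives a deletion in the gene's promoter. Yet complete loss of the gene abolishes it. The reason is unknown, although leftover expression is one possibility.

Yeast can mislead similarly. A potent enzyme can inhibit growth even when its gene is repressed by glucose, probably because a few molecules are still made and each modifies many targets. In both cases, a condition labelled "off" behaves differently from true absence.

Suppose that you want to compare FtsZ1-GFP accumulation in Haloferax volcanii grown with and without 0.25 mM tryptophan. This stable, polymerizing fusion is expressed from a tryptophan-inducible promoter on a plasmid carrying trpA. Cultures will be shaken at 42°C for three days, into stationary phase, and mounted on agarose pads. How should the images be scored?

This plan also relies on a gene that is turned down but still present. Any remaining output can look substantial if the readout needs very little. The tryptophan-free culture corresponds to the promoter mutant or the repressed yeast, and polymerization probably supplies the sensitivity by gathering scarce protein into spots. Counting cells with foci would therefore make the cultures seem alike.

Expect foci in most cells of both. However, uninduced cells hold several small spots, roughly ten times dimmer, which clear within about 12 hours of regrowth. Continuously induced cells typically hold one bright, often persistent focus, probably an aggregate. These figures rest on limited evidence, so measure your own.

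1. Keep precultures free of tryptophan, and include plasmid-free cells as the true zero.
2. Use common settings that span at least a tenfold intensity range without saturation.
3. Record spot number, size and background-subtracted intensity alongside the share of cells with foci. Count rings separately.
4. Dilute into fresh medium and image at 0, 6, 12 and 18 hours. Take the low baseline from uninduced cells at 12 to 18 hours.
5. If bright single foci persist, reduce or shorten induction.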